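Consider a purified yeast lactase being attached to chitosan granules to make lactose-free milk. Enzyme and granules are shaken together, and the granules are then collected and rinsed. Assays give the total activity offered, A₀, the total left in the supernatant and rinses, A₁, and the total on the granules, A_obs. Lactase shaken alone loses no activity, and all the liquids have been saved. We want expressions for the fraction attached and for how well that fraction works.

Begin by measuring total protein before loading, P₀, and in the supernatant plus rinses, P₁, against a blank of buffer shaken with granules. Inactive enzyme still registers as protein, so for nearly pure lactase without precipitate, the bound mass is P₀ − P₁. Each milligram originally carried a₀ = A₀/P₀ units. It follows that:

**Yield Y = (P₀ − P₁)/P₀**

**Effectiveness = A_obs/[a₀(P₀ − P₁)]**

To see why activity cannot substitute, write the unbound enzyme's specific activity as a₁ = A₁/P₁. Then:

A₀ − A₁ = a₀(P₀ − P₁) + (a₀ − a₁)P₁

The first term represents binding, and the second represents inactivation in solution. Shaking with granules can itself produce the second term, so stability without granules does not make it zero.

Dividing by A₀ gives an apparent yield of Y + f(1 − Y), where f = 1 − a₁/a₀. The excess is largest when little binds. If a fifth binds and the remainder loses a quarter of its activity, apparent yield doubles and apparent effectiveness halves. Typical values of f are poorly established, so determine yours from replicate measurements.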